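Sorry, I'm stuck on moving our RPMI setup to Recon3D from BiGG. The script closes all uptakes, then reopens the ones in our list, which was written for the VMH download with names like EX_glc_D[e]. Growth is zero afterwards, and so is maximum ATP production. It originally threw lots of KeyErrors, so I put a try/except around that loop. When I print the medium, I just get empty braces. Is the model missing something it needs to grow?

The immediate problem is naming. BiGG uses different identifiers, so your script closes every uptake, fails to reopen any, and the try/except hides the errors. The empty braces mean that the model has no nutrients.

1. Remove the try/except and reload the model.
2. Translate your list. EX_glc_D[e] becomes EX_glc__D_e, EX_gln_L[e] becomes EX_gln__L_e, and EX_o2[e] becomes EX_o2_e. Note the double underscore before D or L.
3. Collect any names still absent from model.reactions and stop with an error listing them. Look those up by metabolite name in BiGG.
4. Apply the limits, using negative numbers for lower bounds or positive numbers for model.medium.
5. Print the medium again and check that it includes oxygen, water, phosphate and other ions, then test ATP production followed by growth.

If ATP returns but growth stays at zero, check the essential amino acids first, then test each biomass precursor with a temporary demand reaction to see whether you need something normally supplied by serum. If phospholipids are blocked with sinks closed, your copy may share version 3.01's inability to make its generic acyl groups. In that case, pool real acyl-CoAs that the model can make into cytosolic Rtotal-CoA, keeping CoA balanced, and make it interconvertible with Rtotal2-CoA and Rtotal3-CoA. An open triglyceride sink hides this gap by supplying lipid that RPMI lacks. Also check that the objective is BIOMASS_reaction, since BIOMASS_maintenance does not represent growth.

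If you need results today, running the original script on the VMH download avoids the renaming altogether.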